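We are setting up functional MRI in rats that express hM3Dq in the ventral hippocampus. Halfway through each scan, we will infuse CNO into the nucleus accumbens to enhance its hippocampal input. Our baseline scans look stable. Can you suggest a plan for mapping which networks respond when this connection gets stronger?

First establish that it does get stronger, which MRI cannot tell you. On terminals, hM3Dq can suppress transmission, as at prefrontal inputs to the amygdala in slices. That evidence is modest and reports from other labs are mixed, so your projection needs its own test.

Add channelrhodopsin and compare light-evoked excitatory currents in accumbens slices before and during 10 μM CNO. Include controls lacking hM3Dq, and assess 100 × (CNO − baseline)/baseline two-sided. If currents increase specifically with hM3Dq, begin scanning. If they do not, validate another stimulation method first.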